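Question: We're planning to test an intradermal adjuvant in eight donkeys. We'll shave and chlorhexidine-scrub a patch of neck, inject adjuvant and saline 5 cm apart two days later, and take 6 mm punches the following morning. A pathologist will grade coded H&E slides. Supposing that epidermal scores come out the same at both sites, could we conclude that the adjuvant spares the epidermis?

Best answer: That depends on what the scores are equal at, because your reference skin has had plenty done to it. A control that does harm of its own raises the level that a treatment must exceed to be noticed.

There is a similar trap in pharmacology. PIR3.5, the supposedly inactive partner of a kinase inhibitor, kills some leukaemia cells more effectively than the inhibitor does, for unknown reasons. Subtract it as background and the inhibitor's real killing disappears.

Your potentially active control is the shaved, scrubbed saline site. If it has already lost epidermis, further injury could be hard to see, and you would clear the adjuvant wrongly.

In horses, this preparation can leave microscopic ulcers and inflammation some three days later, under a normal-looking surface. For donkeys that is only a suspicion, so add biopsies of untouched skin and of prepared skin with no injection. Similar ulcers at all the prepared sites, with none in untouched skin, would implicate preparation and leave epidermal safety unresolved. Blame the adjuvant only for damage beyond that background. A tie is reassuring if both injected sites are actually intact.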